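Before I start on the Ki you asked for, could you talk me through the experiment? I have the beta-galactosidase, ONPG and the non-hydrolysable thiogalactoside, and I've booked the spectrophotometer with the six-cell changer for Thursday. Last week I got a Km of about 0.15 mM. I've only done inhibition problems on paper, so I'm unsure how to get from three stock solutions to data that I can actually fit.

You'll measure initial rates at six ONPG concentrations, then repeat that series at three inhibitor concentrations. Each series fills the changer once, so duplicates take eight runs, or about half a day. Keep last week's buffer and temperature.

- Prepare 10 mM ONPG in buffer and enough diluted enzyme for 80 cuvettes, kept on ice. Choose a dilution where 20 µL in a 1 mL reaction gives about 0.03 absorbance units per minute at 420 nm with 1.5 mM ONPG.
- Find the inhibitor's range with one run at 0.15 mM ONPG, using 0, 1, 10, 100, 1,000 and 5,000 µM. With substrate at Km, the concentration that halves the rate is about twice a competitive Ki. If yours is IPTG, expect a Ki of roughly 0.1 mM.
- For the main experiment, use 0.05, 0.1, 0.15, 0.3, 0.75 and 1.5 mM ONPG, which means 5, 10, 15, 30, 75 and 150 µL of stock. Run these at 0, 1, 2 and 5 times your estimated Ki.
- In each cuvette, combine ONPG, inhibitor and buffer to 980 µL and allow five minutes to reach temperature. Add 20 µL of enzyme, mix and read for three minutes.
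- Take the slope of the early, straight portion, ideally before 10% of the ONPG is used. Add enzyme to the lowest concentrations last, since they bend soonest, and dilute it further if needed.

Enter ONPG concentration, inhibitor concentration and rate in three columns. Absorbance per minute is fine for Ki. Fit everything together by nonlinear regression to v = Vmax[S]/(Km(1 + [I]/Ki) + [S]), sharing all three parameters, and report Ki with its confidence interval.

As a check, fit each series separately. Apparent Km should rise with inhibitor while Vmax stays constant. If Vmax falls, compare a mixed model, but first rule out fading enzyme by repeating the uninhibited series before you leave on Thursday.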